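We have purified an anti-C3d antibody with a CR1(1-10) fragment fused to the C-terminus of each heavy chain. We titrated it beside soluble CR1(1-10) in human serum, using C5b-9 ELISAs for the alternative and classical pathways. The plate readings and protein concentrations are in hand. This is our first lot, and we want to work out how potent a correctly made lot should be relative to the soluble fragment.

Begin with what an IC50 counts. Suppose half inhibition requires a concentration c of independently acting CR1 units. The monomer reaches that point at c and the fusion at c/2. Defining R = IC50(monomer) / IC50(fusion) then gives two.

Independence, however, depends on the surface. Alternative-pathway convertases form on clustered C3b. A bound CR1 unit holds its partner near another C3b, which probably makes the second binding event much easier. If each unit gains a factor g, the fusion's IC50 becomes c/(2g), so R = 2g.

For this protein family, g is roughly three to six in the alternative pathway, giving **R near 6-12**. Classical convertases are built on C4b and show no comparable gain, leaving **R near two**. The mechanism is inferred, and these values are empirical. A shared target of two could reject intact material and accept damaged material.

The procedure follows from this.

1. Fit curves covering both plateaus, in moles of intact protein. Calculate R for each pathway from the same plate, treating serum dilution identically for both proteins.
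2. Confirm the geometry. These expectations suit your heavy-chain C-terminal format, whereas N-terminal fusions tend to be weaker.
3. Adopt provisional limits of 4-15 for the alternative pathway and 1-3 for the classical. These are judgments, so replace them with mean log R plus or minus three standard deviations from independent runs of verified lots.
4. Interpret the pair. An alternative R of 1-3 suggests lost bivalency and calls for a clipping check, even with a classical pass. Two low ratios suggest overestimated concentration or inactivation. High ratios call for checks of reference degradation, concentration and aggregation.
5. Confirm by hemolysis. Test the explanation with a single-CR1 fusion and an untargeted bivalent Fc fusion. The parent antibody should not inhibit, and C3d binding needs its own assay.

Remeasure the ratios if the regulator, linker, serum species or reference changes.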